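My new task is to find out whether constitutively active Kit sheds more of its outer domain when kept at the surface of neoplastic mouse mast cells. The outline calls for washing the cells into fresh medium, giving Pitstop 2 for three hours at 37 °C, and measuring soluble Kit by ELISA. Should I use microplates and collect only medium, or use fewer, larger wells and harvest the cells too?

Most people would worry about previously shed Kit, but the wash removes it.

I am less comfortable with relying on a single inhibitor to stop a whole process. A side route that normally carries little can become important once the main one closes. Malaria parasites do this when fosmidomycin blocks their isoprenoid synthesis: they get by on a lipid salvaged from plasma, which they otherwise don't need.

My main route is clathrin, and the side route is probably raft-dependent uptake. It happens that Kit also seems to be degraded faster that way. With less receptor available to cleave, I would underestimate shedding, and might conclude that time at the surface makes no difference. Medium alone would never tell me why.

So I want the larger wells, and a second inhibitor, because clathrin blockade by itself can deplete Kit instead of retaining it. At time zero I will add 50 µM Pitstop 2 with 1 µg/mL fresh, light-protected filipin to disrupt rafts. Other groups' results are inconsistent, so I will check our line with vehicle and each drug separately as well. At three hours, some cells will be fixed and stained and the rest blotted. The ELISA values will count only where Kit is at the membrane and its mature 160 kDa band, corrected for loading, holds at the vehicle level or falls no further than the extra soluble Kit can account for.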